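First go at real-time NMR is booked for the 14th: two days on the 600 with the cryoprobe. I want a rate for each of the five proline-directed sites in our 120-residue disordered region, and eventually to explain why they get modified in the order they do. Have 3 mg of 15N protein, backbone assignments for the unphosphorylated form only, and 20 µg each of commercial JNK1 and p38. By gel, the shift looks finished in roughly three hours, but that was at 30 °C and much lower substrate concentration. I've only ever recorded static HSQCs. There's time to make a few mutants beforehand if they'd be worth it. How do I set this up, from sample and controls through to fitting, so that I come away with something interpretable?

Use one kinase, JNK1, for a wild-type time course and a repeat, leaving p38 for spare time.

1. Prepare 300 µL Shigemi samples at 100 µM, about 0.4 mg each, in 50 mM HEPES pH 6.8, 50 mM NaCl, 2 mM ATP, 10 mM magnesium, 1 mM TCEP and 5% D2O. Work at 20 °C to limit amide exchange.
2. Pilot those exact conditions on the bench, since your gel timing won't transfer. Start with 0.2 µM kinase, roughly 3 to 4 µg per sample, and aim for completion in six hours by intact mass.
3. Assign the phosphorylated peaks using single-site alanine mutants, labelled and phosphorylated beforehand. These are worth making, and later test whether one site depends on another.
4. Tune, shim and record a kinase-free reference. Add kinase, note the dead time, and queue identical SOFAST-HMQCs of three to five minutes each. Rehearse this beforehand.
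5. Finish with a long HSQC, a pH check and intact mass.
6. Normalise peak volumes to distant, unaffected residues, then fit each site's decay and build-up with a shared exponential rate. A lag suggests sequential modification, while slowing everywhere suggests kinase decay or ADP inhibition.

These are apparent rates, so compare them at matched concentrations. If early sites finish too quickly, use less kinase in the second run.

With JNK1, order downstream of a docking motif may reflect acceptor (serine usually beats threonine) and flanks more than distance, while upstream sites tend to be slow. This may not hold for your substrate or p38, so later test it by separately exchanging acceptors, swapping flanks and moving any docking motif.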